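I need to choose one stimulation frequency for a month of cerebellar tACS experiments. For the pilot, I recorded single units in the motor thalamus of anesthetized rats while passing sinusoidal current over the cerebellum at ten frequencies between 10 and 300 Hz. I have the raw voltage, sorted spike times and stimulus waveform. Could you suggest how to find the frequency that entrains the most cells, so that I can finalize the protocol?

The standard approach is to rank frequencies by phase-locking value (PLV), but that could make you discard the best one. Cerebellar stimulation often locks thalamic spikes to two phases half a cycle apart, probably because oppositely oriented Purkinje cells feed converging pathways. The two peaks cancel in the PLV, and they tend to be commonest where entrainment is strongest.

1. Subtract a moving cycle-averaged artifact template from the voltage and sort again. A notch at the fundamental leaves harmonics that can imitate two peaks, as can losing spikes at both current extremes, so compare waveforms across phases.
2. Plot a phase histogram for each unit at each frequency, since units change shape.
3. From the N spike phases θ, calculate PLV1 = |mean(exp(iθ))| and PLV2 = |mean(exp(2iθ))|. Doubling brings opposite peaks together. **Judge responsiveness from the larger value.** This step matters most for your choice.
4. Use 4.2/√N as a conservative cutoff. For independent spikes, the larger value exceeds 2.3/√N by chance about 1% of the time, and you must allow for testing ten frequencies.
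5. Check that chance level by recalculating phases with false periods unrelated to the stimulus or its harmonics, because bursts can raise it.
6. Label a significant response bimodal only when PLV2 exceeds PLV1.
7. Plot both tuning curves and the bimodal fraction. Keep the curves separate, since peaks must be half as wide to score equally on PLV2.
8. Fit each peak's unwrapped phase in radians against frequency in hertz. The slope divided by 2π should give a delay of roughly 5 ms.

Choose the frequency with the most responders, and confirm that it survives changing the cutoff. If the main experiments use awake rats, repeat the sweep in that state, because the tuning may not carry over.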